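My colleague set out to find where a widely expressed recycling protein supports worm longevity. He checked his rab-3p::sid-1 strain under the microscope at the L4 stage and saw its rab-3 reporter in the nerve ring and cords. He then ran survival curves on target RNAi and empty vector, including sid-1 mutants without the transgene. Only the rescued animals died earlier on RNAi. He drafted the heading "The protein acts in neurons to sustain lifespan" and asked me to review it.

The heading claims more than the experiment supports. His images describe larvae, whereas the survival curves reflect weeks of adulthood. From around the fifth adult day, rab-3 constructs can turn on in the gut, and a rab-3p::sid-1 strain can be sensitive to RNAi against intestinal genes. His negative control shows that the effect requires the transgene, which would be equally true of a gut effect.

Leakage has not been proven to alter lifespan, and constructs may differ, so I would ask for three additions.

First, he should repeat the imaging on adult days 1, 5 and 10, comparing the posterior intestine with age-matched nontransgenic animals. Second, because silencing can occur without visible fluorescence, he should try elt-2, bli-3 and unc-112 RNAi with competent and unrescued controls and, above all, measure reporter silencing inside and outside neurons in old adults. Third, he should knock down the target in an nhx-2p::rde-1 rescue strain. Unchanged survival despite verified intestinal knockdown would strengthen his interpretation.

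For now, the heading should say "in transgene-expressing cells, which may include the aging intestine."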